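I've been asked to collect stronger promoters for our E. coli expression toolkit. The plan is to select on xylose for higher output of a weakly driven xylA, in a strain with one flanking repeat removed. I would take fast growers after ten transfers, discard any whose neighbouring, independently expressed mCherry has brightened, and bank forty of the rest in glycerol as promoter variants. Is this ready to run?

Clones get into this collection because a signal fails to appear, and that signal needs more than the event I want to exclude. Such filters pass anything that has the event but lacks the extra ingredient. I remember that yeast two-hybrid tests, which report protein binding through growth, can miss a real pair, probably because one partner is destroyed too quickly to sustain a signal.

My extra ingredient is that the copied stretch must extend through mCherry. Xylose selects only for xylA, so a shorter duplication would grow fast and pass. I could be banking ordinary promoters in unstable arrays.

Does the missing repeat protect me? No, because duplications also arise without repeats, often enough to compete with the few useful substitutions, and they can end between adjacent genes. Brighter red is evidence of extra copies, but ordinary red doesn't certify one.

So I'll amend the plan. With as little unselected growth as possible, I'll run qPCR for xylA against a distant single-copy gene, using ancestral replicates to set the single-copy range. I'll sequence each promoter too, and bank a variant only once it raises expression when rebuilt in the ancestor.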